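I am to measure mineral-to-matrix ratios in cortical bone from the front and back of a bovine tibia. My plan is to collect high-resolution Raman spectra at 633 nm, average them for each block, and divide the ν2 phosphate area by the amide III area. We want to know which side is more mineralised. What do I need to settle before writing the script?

I need to decide what counts as phosphate. The shoulder near 393 cm⁻¹ is organic matrix, so taking the whole band would inflate my ratios. I'll also keep baseline anchors out of 380–410 cm⁻¹, where they can remove real phosphate signal. Further organic signal lies under the band and may survive the recommended fit, so I won't call the result pure mineral. For every block, I'll fit 375–500 cm⁻¹ with four phosphate Gaussians and a fifth near 392 cm⁻¹, then put only the four phosphate areas in my numerator.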